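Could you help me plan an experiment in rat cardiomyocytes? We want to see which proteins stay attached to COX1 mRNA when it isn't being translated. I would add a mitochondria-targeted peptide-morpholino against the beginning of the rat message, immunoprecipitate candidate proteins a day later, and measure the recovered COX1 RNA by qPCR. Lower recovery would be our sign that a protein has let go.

Your morpholino sits at the 5′ end of the very RNA you hope to recover. In one human line, such a blocker rapidly depletes COX1 mRNA, so lower recovery could simply mean less message. Whether rat cardiomyocytes respond likewise needs checking.

1. Titrate from 2 µM each of conjugate and Endo-Porter. Include a rat internal-site conjugate and peptide alone, with matched Endo-Porter.
2. Verify the block with [35S]methionine under emetine, and confirm that the internal conjugate spares synthesis.
3. At 24 hours, quantify total COX1 mRNA after DNase treatment, avoiding the binding sites and using nuclear and untargeted mitochondrial references.
4. Add an earlier harvest, and try dividing each pulldown's fold change by its input's fold change.

Even a real loss of binding could reflect either blocked translation or displacement by the morpholino. Before using thiamphenicol for comparison, test it with and without blocker, as inhibitor effects on this RNA are inconsistent between labs.

Run your pulldowns at the earliest time with confirmed selective silencing, keeping input from every sample.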